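Thousands of tiny fibrin clots can be sent into a rat's brain arteries and leave nothing to count a day later. They do arrive and plug vessels, but are then removed by a route nobody has pinned down.

Manganese injected into mouse cortex is similarly fleeting. It brightens some connected regions on MRI within hours, then wanes by the next day, probably as clearance exceeds delivery. I note that in neither case does a late blank establish that nothing came.

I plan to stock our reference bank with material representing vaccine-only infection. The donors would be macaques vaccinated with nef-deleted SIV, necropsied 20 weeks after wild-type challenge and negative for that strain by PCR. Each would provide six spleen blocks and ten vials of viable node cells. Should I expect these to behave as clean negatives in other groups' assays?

I'd be certifying donors on a late blank too. Challenge virus may have come and gone like the clots or tracer, so some supposed negatives could react, making sound assays look nonspecific. I can't predict how many.

PCR-negative vaccinees can keep traces of the protein their vaccine lacks, probably from controlled infection. I'll therefore test each donor's node T cells against Nef peptides found only in the challenge virus, and stain one block for wild-type Nef. The catalogue will distinguish trace-only donors from overtly infected ones and from those with no evidence of infection. For true vaccine-only standards, I'll use unchallenged vaccinees.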